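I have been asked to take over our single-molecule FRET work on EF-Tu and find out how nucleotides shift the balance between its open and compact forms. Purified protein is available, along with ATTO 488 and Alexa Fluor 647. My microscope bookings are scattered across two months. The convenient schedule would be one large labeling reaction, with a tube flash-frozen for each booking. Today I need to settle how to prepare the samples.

I should label small batches shortly before each booking and measure them without ever freezing them. Thawed, labeled EF-Tu can acquire a population at E = 0.9–1, even after flash-freezing in 25% glycerol. That would merge with my compact peak and inflate it. It happens unpredictably, so one good tube would not vouch for the others.

I will keep working protein dark on ice and freeze only backups. First I need never-frozen references with GDP and a nonhydrolyzable GTP analog. Before measuring, I will incubate 0.5–1 µM protein with 10 mM nucleotide for two hours at 37 °C, then dilute to 50–100 pM with 1 mM nucleotide and 0.1 mg/mL BSA.

Every session and every thawed tube starts with GDP, since mostly open protein exposes spurious high FRET best. If the fraction of doubly labeled molecules above 0.9 exceeds my reference by more than fresh replicates vary, I will relabel. Deleting those bursts would also delete real compact molecules.

The artifact's cause and frequency are not established, nor is shelf life on ice, so these controls will decide.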